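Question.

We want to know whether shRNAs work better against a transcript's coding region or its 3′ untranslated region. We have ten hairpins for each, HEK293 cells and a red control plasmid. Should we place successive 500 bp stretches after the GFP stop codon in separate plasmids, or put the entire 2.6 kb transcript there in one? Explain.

Model answer. The two categories also differ systematically in location. If a second attribute contributes to a score, it can masquerade as the effect under study. Thus, in choice experiments, clinging to a formerly rewarded option gets counted as exploring.

In the single plasmid, every untranslated-region site lies farther from GFP than every coding site. Distant sites tend to leave more fluorescence, for uncertain reasons, so coding-region hairpins could win through placement alone.

Choose the separate plasmids. Long inserts can understate knockdown and distort rankings even when all hairpins share them. Keep fragments to about 400–650 bp, place sites comparably near GFP in both groups, and test each hairpin against its own fragment and that fragment's controls. Confirm any regional difference on the native transcript.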